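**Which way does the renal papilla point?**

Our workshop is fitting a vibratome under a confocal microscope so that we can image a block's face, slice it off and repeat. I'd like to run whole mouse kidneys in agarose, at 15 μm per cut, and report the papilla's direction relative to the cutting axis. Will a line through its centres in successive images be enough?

**Best answer:** Each face is recorded separately, so any sideways displacement between images enters your line. TissueCyte 2000 stacks of agarose-embedded tumours drift up to a few hundred microns overall, although neighbouring planes agree within about 20 μm. If your rig does likewise, the papilla gains a false lean.

Surround the kidney with 90 μm fluorescent spherical beads, whose cross-sections should stay concentric. Fit plane offsets from their centres and plot these against depth. Subtract appreciable offsets shared by all sides, and check that beads excluded from the fit stand upright. Report the direction once independent imaging confirms it.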